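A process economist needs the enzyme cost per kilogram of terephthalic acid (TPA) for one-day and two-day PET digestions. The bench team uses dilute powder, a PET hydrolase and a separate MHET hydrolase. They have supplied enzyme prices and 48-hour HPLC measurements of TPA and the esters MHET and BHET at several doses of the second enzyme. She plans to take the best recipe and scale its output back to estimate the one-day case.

Cost depends on yield, so begin with how product forms. Every dissolved TPA, MHET or BHET molecule removes one repeat unit from the plastic. For initial PET mass m and total product moles N, conversion is X = (192.2 g/mol)N/m.

Turning MHET into TPA raises purity, p = TPA moles/N, without changing N. The helper changes N indirectly, through interference that can begin immediately at low doses, and through inhibition relief that matters only after MHET would have accumulated.

Consequently, R = X(dose, t)/X(0, t) depends on time. It can fall with dose at 24 hours despite rising purity, then exceed one at intermediate doses around 48 hours. No single factor can scale one day's dose curve into the other's.

Request helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at fixed hydrolase, sampled at 12, 24, 36 and 48 hours. With m in kilograms, calculate for each dose and harvest:

Cost per kilogram = batch enzyme cost / (m × X × p × 166.1/192.2).

Minimize this separately for each schedule. Evidence for the reversal is mixed, so verify both choices independently at the intended solids loading.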